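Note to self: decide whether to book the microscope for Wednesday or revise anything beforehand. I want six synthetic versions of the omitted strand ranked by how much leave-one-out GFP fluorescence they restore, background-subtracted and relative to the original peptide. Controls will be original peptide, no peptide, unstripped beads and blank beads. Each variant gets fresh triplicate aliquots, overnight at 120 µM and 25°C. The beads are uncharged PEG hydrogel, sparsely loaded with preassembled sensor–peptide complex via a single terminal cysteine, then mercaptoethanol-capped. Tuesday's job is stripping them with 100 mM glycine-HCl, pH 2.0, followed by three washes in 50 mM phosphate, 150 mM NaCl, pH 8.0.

Tuesday's stripping is the step everything depends on, since the sensor must release the original peptide and remain able to accept another. At pH 2.0, GFP loses its fluorescence and its fold is strongly destabilized, which should free a noncovalently held strand. The mature chromophore is covalent and survives, so recovery does not require it to form again.

Could the released peptide linger and rebind on neutralization? An uncharged PEG hydrogel gives it little to stick to, and three washes should dilute what remains. Some carryover is still a risk, but the no-peptide beads measure it directly, and the unstripped beads show how much signal was removed. Those washes, in 50 mM phosphate at pH 8.0, should also clear the glycine and restore a pH suitable for fluorescence.

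What about the sensor itself? A protein missing a strand is prone to aggregation, particularly after acid treatment. Here, though, the molecules are sparsely tethered and have little opportunity to meet. They were loaded as assembled complexes, and a single terminal attachment leaves them relatively free to refold. Ordinary cysteine coupling chemistries withstand brief acid exposure, while capping removes leftover reactive sites that might capture incoming peptide. The original-peptide control will show how much function returns.

Is 120 µM overnight too generous to separate the variants? It could saturate several of them and conceal differences in affinity or binding rate. But the stated aim is to rank restored fluorescence, and differences in the brightness of the completed protein persist at saturation. A tie would be a legitimate result under these conditions, so a titration would answer a different question.

Fresh aliquots prevent one variant from contaminating the next and avoid cumulative damage from repeated stripping. Triplicates reveal the scatter from bead handling, and blank beads supply the background from the support.

The plausible failures are either made unlikely by the design or visible in Wednesday's own controls, and a rehearsal would largely duplicate that session. Book the microscope for Wednesday and strip the beads on Tuesday as planned.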